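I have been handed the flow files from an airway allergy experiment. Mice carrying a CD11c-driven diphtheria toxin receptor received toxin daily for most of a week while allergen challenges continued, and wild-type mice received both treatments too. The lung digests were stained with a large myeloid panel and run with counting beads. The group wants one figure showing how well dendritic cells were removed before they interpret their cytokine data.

My first instinct is to plot total MHCII+CD11c+ cells, but what will be in that gate after days of inflammation? CD64+ inflammatory DCs can climb above control numbers while conventional DCs disappear. Both the total and the CD11b+ gate could stay level despite effective depletion.

So I need subsets. I will exclude macrophages by a marker combination, since dropping everything CD64+ would discard the rising population. Then I will count XCR1+ cDC1s and divide CD11b+ DCs into CD26-low CD64+ inflammatory cells and CD26-high cDC2s, resolving Mgl2+ cells within the latter. The challenged controls will set my boundaries.

For each subset, depletion is 1 − (mean transgenic count / mean wild-type count). The changes in cell number, including unclassified cells, must sum to the parent's change, which will expose any offset. I should check that rather than assume it, because the evidence comes from one lung model.

I will suspect failure if cDC1s, plasmacytoid DCs and alveolar macrophages persist. My figure will show subset numbers and proportions beside the totals.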